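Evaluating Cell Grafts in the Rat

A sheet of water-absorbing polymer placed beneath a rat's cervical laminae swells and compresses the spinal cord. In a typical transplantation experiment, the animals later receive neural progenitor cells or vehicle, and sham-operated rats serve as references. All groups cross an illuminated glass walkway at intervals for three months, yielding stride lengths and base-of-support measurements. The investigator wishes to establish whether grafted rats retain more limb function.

Base the verdict on swimming and rotarod performance, and measure nociception whenever gait is recorded. A graft could protect motor pathways and also increase pain. Because a sore rat may adopt short strides and a broad base, footprints alone can make the stronger group appear weaker.

At baseline and fortnightly, test all groups with von Frey filaments suited to rats, and take the mean of three tail flick latencies. Both are needed, since heat sensitivity can diverge weeks before touch sensitivity. Weak animals may simply withdraw less, so where feasible, stimulate the sural nerve under anesthesia and compare the thresholds and amplitudes of lumbar dorsal horn field potentials.

At the endpoint, measure speed over uninterrupted swims without wall contact, when the paws bear little load. Only at this stage introduce the rotarod, as earlier practice might itself be therapeutic. Average three accelerating trials, and express both outcomes relative to matched shams.

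Superior performance with hypersensitivity and inferior gait points to guarding. This interpretation rests on sparse mouse evidence, so verify it by repeating the crossings with non-sedating analgesia.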